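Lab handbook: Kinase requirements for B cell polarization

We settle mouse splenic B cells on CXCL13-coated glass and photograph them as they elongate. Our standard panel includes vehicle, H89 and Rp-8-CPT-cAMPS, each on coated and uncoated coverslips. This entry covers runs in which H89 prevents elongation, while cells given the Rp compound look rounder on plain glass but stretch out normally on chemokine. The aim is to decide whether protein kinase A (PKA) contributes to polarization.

The usual approach is to trust the more selective drug and attribute H89's effect to other kinases. Its flaw is that the Rp compound competes with cAMP, which stimulation may raise, whereas H89 competes with ATP. A drug that acts only on resting cells may be getting outcompeted.

1. **Lower the chemokine first.** Hold Rp-8-CPT-cAMPS at 200 µM for 30 minutes and dilute CXCL13, including a three- to fourfold reduction. Choose a dose that still clearly polarizes vehicle-treated cells. This step matters most, because less cAMP makes inhibition easier. Roughly, IC50 = Ki × (1 + [cAMP]/Ka), where Ki is the inhibition constant and Ka is the half-activating cAMP concentration. Titrate coated and soluble ligand separately, since their doses are not interchangeable.

2. **Give each treatment its own unstimulated baseline.** PKA inhibition itself rounds cells. At about five minutes, calculate roundness as 4 × area/(π × major axis²) and compare the chemokine-induced changes.

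3. **Measure cAMP.** Gi coupling does not guarantee a fall: CXCL12 rapidly raises cAMP in CEM T cells, partly through calcium. Image cAMP and PKA biosensors every ten seconds after adding soluble ligand. Test calcium dependence with BAPTA-AM (20 µM, 30 minutes). Avoid forskolin as a mimic, since large, sustained cAMP rises can round lymphocytes.

4. **Inhibit PKA another way.** Compare cell-permeant Ht31 (20 µM, one hour) with its inactive control at full chemokine strength. It displaces type II PKA from its anchors without competing with cAMP.

5. **Decide, and report both doses.** PKA contributes if its activation precedes elongation, the antagonist works at the lower dose, and Ht31 agrees. Until then, record the question as unresolved.

This procedure rests mainly on pharmacology in one T cell line, with competition inferred. Check by biosensor whether PKA escapes inhibition at the high dose in B cells. If they elongate with PKA demonstrably suppressed, investigate H89's other targets.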